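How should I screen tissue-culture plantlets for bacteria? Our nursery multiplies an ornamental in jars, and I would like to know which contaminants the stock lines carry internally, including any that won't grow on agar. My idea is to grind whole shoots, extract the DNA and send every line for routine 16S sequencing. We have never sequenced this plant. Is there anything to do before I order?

Start by sequencing about three extracts and a blank, amplified with 799F/1193R, with the bacterial band cut from a gel. Routine 16S primers also amplify chloroplast and mitochondrial genes, so a contaminated line could look clean simply because plant reads crowd out its bacteria.

That V5–V7 pair discriminates against chloroplasts, and together with the gel step it removes nearly all host reads in poplar and olive. In tomato galls it leaves more than 90%. The difference might lie in the tissues or in the protocols, with neither the favourite, so you need to see your own reads.

If much of the pilot is plant, note which organelles are responsible. Order blocking oligos that match those rRNA genes exactly and bacteria poorly, each with a 3′ C3 spacer to prevent extension, and put them in the first PCR.

Not every lab gets a useful gain, so sequence the same extracts both ways. Screen your stock with blockers only if you need them, they lift the bacterial share, and no taxa repeatedly drop out at matched bacterial depth.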